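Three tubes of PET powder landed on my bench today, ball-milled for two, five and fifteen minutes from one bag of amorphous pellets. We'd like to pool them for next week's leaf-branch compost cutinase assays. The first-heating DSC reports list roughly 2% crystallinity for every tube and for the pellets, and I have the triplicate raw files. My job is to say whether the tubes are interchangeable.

The glass transition step counts only mobile amorphous PET, the part cutinase attacks readily. Longer milling could have made some of it rigid and more resistant while leaving that 2% untouched.

I'll reopen the curves and divide the baseline gap at each transition's midpoint (W/g) by the heating rate (K/s), giving ΔCp. Then mobile = ΔCp/(0.405 J/(g·K)), and rigid = 1 − crystallinity − mobile. Any tube with less mobile and more rigid material than the pellets, beyond measurement uncertainty, stays out of the pool.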